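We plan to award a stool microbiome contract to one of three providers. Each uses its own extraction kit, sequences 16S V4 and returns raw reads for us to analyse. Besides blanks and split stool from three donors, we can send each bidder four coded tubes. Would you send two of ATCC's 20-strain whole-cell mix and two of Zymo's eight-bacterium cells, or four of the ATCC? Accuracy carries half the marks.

Best answer: Differences in the providers' software would normally cloud this, but you will be analysing all the raw reads yourselves.

The weak point of the four-tube option is that every contestant is marked against one answer key. When a test material doesn't behave as its key says, everyone loses marks in the same place, and the winner may just be the one whose own bias runs the opposite way.

Your key would say that Bacillus makes up about 6% of the ATCC reads. That product can give more than 30%, pushing down the other shares, even with extractions that recover another mock and agree on stool. The reason is unknown, and it may vary with lot and protocol. An error that large could dominate the accuracy marks, so you might award the contract for low Bacillus recovery from one product, which says little about your specimens.

Send two of each. Mocks from independent suppliers let you see whether an error follows the bidder or the product. Work out expected shares with 16S copy numbers included, then calculate genus ratios and Bray-Curtis dissimilarity separately for each mock, treating errors within about threefold as reasonable. A bidder who fails both while others pass is suspect. If all three badly skew one mock in the same way and recover the other, show the skewed one in your report but give it no marks. Award the accuracy points on the interpretable mock, and confirm on the stools that differences between providers are much smaller than those between donors.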